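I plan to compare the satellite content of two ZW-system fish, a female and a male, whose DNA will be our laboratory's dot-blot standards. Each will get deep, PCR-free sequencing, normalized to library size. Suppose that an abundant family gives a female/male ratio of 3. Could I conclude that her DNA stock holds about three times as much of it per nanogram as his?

Best answer. This number lumps all chromosomes together, and a lumped measurement can't identify the source of a difference. That matters when people choose Z and W FISH probes. Autosomal copies can obscure a W block, and an autosomal polymorphism can produce the best ratio, so they need to try abundant families regardless of bias.

Your threefold difference may well be autosomal too. But that only causes an error if you attribute it to a chromosome, or to females generally. You are asking about the contents of two particular tubes, and a dot blot detects copies wherever they originally sat.

So yes, the conclusion holds. Record the ratio for those two stocks and prepare your dilution series as usual.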